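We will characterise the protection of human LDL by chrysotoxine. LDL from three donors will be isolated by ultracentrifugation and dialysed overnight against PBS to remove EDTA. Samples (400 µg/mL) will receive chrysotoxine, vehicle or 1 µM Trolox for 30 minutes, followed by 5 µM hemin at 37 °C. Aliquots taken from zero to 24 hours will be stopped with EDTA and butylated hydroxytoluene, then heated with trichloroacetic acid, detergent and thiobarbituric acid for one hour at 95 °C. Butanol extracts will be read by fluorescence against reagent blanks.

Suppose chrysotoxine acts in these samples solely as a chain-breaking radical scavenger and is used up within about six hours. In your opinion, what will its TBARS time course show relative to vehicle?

The signal begins as polyunsaturated lipid in LDL. Hemin enters the particles and decomposes traces of hydroperoxide into radicals, which propagate oxidation and yield malondialdehyde and its precursors. A chain-breaking scavenger interrupts propagation but leaves the lipid available for later. Hemin can be degraded along the way, but its iron remains and can also promote oxidation, so the drive should outlast the chrysotoxine.

Some oxidation could occur without hemin during dialysis or warm incubation, and reagent blanks would not reveal it. To obscure your comparison, it would have to rival the hemin-driven reaction, which is unlikely with fresh LDL in clean PBS. A scavenger would delay that oxidation too. An LDL-only time course would measure its contribution, but it shouldn't change the shape you see.

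Once formed, malondialdehyde can remain free, attach to apoB or react further. You heat the whole aliquot with acid and detergent, so you aren't discarding a protein pellet, although irreversibly bound aldehyde will be missed. These losses could flatten or modestly lower the late signal, particularly in the vehicle samples, which oxidise first. They won't erase a large early difference.

Heating could also create fresh oxidation products, but EDTA and butylated hydroxytoluene strongly limit this, and your zero-time samples show the remaining background. Existing peroxides may still break down, which reflects oxidation that really occurred. The adduct should then extract into butanol similarly in all groups.

I would expect a delayed curve. Chrysotoxine samples should stay well below vehicle for up to about six hours, then rise, perhaps after a short further lag from remaining endogenous antioxidants. Provided vehicle has plateaued well before 24 hours, as is likely, the curves should largely converge by then. Sample closely over the first 12 hours and report the lag extension, since similar final values would be fully compatible with real protection.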